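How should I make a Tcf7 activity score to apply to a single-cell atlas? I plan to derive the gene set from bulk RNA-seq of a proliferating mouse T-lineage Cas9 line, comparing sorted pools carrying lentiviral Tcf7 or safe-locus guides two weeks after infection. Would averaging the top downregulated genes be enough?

Sort out the collection day first, because your score can only contain genes that are still responding when you harvest. Pooled knockout signatures can be obvious at days 3–5 yet gone at a week, as Gata3's is in mouse Hoxb8-FL progenitors. That may or may not carry over to Tcf7, and experience differs from lab to lab. Check by sorting your cultures at both four days and two weeks, with matching controls each time. Unless the response holds its strength at two weeks, take the genes you average from day 4.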